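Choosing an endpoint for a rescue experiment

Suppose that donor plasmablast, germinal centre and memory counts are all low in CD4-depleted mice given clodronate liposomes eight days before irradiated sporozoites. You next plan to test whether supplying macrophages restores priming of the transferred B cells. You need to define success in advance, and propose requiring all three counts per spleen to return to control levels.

A donor count per spleen equals the size of the B cell pool multiplied by that subset's frequency in it, and either can fall. After this regimen the pool itself can be greatly diminished, while only plasmablasts also lose frequency. Your criterion could therefore reject a rescue that restores plasmablast formation without refilling the spleen.

Start with bead counts of total lymphocytes and B cells in the empty-liposome, clodronate and rescue arms, as the effect isn't uniform across labs. Report recovery of these totals as its own outcome.

If the pool is depleted, convert every subset to 100 × subset count ÷ B cells in the same spleen, and inspect its share of all donor cells. Add 3–4 unimmunized recipients per arm, because donor cells aren't proven to shrink in step with the pool. Similar donor frequencies there support the conversion.

With that support, define rescue as recovery of the subsets that remain low per B cell, and size the experiment around that difference.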